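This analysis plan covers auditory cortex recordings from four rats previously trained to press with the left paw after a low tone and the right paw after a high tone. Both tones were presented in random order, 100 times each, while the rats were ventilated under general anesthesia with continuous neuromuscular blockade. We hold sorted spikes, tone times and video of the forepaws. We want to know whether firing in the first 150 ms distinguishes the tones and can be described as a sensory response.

The rats were anesthetized and under neuromuscular blockade during recording, which determines how early tuning can be read. An awake animal waiting to respond can make tiny, instruction-specific movements that pass a stillness threshold and mimic sensory tuning. Such data call for decoding the instruction from each animal's residual motion first. These rats were performing no task and could not contract their paw muscles, so we will proceed with a standard evoked-response analysis and will not analyze the video.

1. We will retain well-isolated units with stable baseline firing, choosing them without reference to tone preference.
2. We will align spikes to tone onset and plot average firing in 5 ms bins for each tone.
3. For every presentation, we will calculate the response as the firing rate from 0 to 150 ms minus the rate during the preceding 150 ms.
4. We will measure each unit's selectivity as its mean high-tone response minus its mean low-tone response, divided by the pooled standard deviation.
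5. We will shuffle tone labels 10,000 times within each unit. The two-sided p value will be (b + 1)/10,001, where b counts shuffles with absolute selectivity at least as large as that observed. We will control the false discovery rate across units at 5% with the Benjamini–Hochberg procedure.
6. We will report the fraction of selective units, their effect sizes and their time courses for each rat, since units from one rat are not independent animal replicates.

Reliable differences will be described as sensory responses that distinguish these two tones under anesthesia. Their size and timing may differ in awake rats. Because the design includes no untrained group, we will make no claim that training created the selectivity.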